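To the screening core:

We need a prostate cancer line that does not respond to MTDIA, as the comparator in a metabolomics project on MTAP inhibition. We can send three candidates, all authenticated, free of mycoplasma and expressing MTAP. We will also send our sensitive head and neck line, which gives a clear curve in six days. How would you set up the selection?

Thank you for the details. You want to establish that something does not happen, and your only guide to timing is a case where it happens fast. A negative obtained on that timetable may just mean that the system wasn't ready. In some mutant mice, for example, a signal that triggers embryo implantation fails on the usual day but succeeds on the next, because the uterus matures late.

If we read your candidates when the head and neck line is ready, we could similarly hand you a late responder as your negative. Your project would then compare two sensitive lines.

Prostate lines with no low-dose response at six days can reach IC50s of tens of nanomolar by day 12, even though the positive control worked all along. They possibly hold out by increasing MTAP, but a blot can't substitute for waiting.

We propose at least twelve days, with a wide MTDIA series from 1 nM at each of 0, 10 and 20 µM methylthioadenosine (MTA). Without that supplement, even sensitive lines look resistant. We will renew the treatments every 48 hours, count and replate every four days, and normalise to MTA alone. A candidate will qualify only if its curves remain flat for the whole course.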